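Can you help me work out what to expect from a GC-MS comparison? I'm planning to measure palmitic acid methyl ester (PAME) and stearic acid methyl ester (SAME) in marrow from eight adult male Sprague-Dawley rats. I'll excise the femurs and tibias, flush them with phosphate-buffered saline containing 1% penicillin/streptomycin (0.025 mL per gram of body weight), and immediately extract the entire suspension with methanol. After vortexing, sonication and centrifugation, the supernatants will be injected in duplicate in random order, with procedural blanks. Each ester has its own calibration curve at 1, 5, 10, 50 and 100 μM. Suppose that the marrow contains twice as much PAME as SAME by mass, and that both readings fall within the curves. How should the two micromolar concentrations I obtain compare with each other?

Micromolar concentration counts molecules, so the mass ratio must be converted using the molar masses, about 270.5 g/mol for PAME and 298.5 g/mol for SAME. Twice the mass gives 2 × 298.5/270.5, or about 2.21 times as many moles. Both esters share the same flush and extract, so the body-weight-based volume and subsequent dilution cancel. Separate calibration curves account for their different detector responses.

Unequal recovery could shift the ratio, since SAME is somewhat more hydrophobic and may be lost more readily to the pellet or undissolved fat. A relative difference of about 10% would move the ratio by about 0.2. For close homologues in a methanol-rich extract, the difference should be modest, although a watery extract would make it larger. Spiking both into the suspension would measure it.

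Methanol can also generate methyl esters from marrow lipids, which tissue-free blanks would not reveal. For a 300 g rat, 10 μM in the 7.5 mL flush represents 75 nmol, against a rough estimate of a few micromoles of lipid-bound palmitate. Conversion approaching one percent could therefore matter, particularly near the bottom of the curves. However, there is no added acid or base, and excess methanol suppresses most enzyme activity, so prompt, cold processing is unlikely to overturn the comparison. Extracting one aliquot in deuterated methanol would identify any newly formed ester by its three-unit mass shift.

The PAME concentration should be about 2.2 times the SAME concentration. For example, 10 μM SAME would accompany about 22 μM PAME. Absolute values may vary between rats, but the expected ratio is slightly above two because PAME is the lighter molecule.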